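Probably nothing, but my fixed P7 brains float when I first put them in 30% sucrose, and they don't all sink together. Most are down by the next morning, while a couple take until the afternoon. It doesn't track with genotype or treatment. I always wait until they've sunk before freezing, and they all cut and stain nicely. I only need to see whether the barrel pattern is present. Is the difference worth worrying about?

No, that's normal. Fixed brains float until enough sucrose has soaked in, and small differences in size, fixation or trapped air easily shift that by half a day. Waiting until each has sunk is the right endpoint, and the spread won't affect whether you can see barrels.

Carry on as you are. If it's more convenient, leave the early sinkers in sucrose at 4°C and freeze the whole batch together once the last is down.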